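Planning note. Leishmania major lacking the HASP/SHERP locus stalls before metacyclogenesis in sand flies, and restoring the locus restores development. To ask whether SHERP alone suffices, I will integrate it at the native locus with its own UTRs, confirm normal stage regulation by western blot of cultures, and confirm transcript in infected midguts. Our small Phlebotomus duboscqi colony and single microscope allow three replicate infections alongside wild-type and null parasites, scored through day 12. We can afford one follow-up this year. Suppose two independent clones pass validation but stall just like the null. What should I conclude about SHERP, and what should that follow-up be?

A stall would invite the reading that SHERP needs the HASPs, but that follows only if the clones make SHERP where it is needed and are otherwise able to develop.

Transfection, drug selection and cloning all add time in culture, which can erode competence in flies. Two independent clones make an isolated accident unlikely, although they would share any deterioration of the parental null stock. The earlier rescue shows that the null was competent then, and neither planned control shows that it still is.

Integration also brings a selectable marker and new junctions, which can alter RNA processing. Native UTRs, correct regulation in culture and transcript in midguts argue against a grossly faulty construct. However, culture medium supplies its own differentiation cues, so the western establishes protein production only under those cues. Leishmania regulates expression largely after transcription, including through translation and protein turnover, so midgut RNA does not establish midgut protein. Both clones could pass every check and still be effectively SHERP-null in the fly. Spending the follow-up on HASP combinations would leave that ambiguity in any further negative result.

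Protein therefore needs examining in fly-derived parasites. Immunofluorescence suits a small colony, assuming the antibody works on fixed cells and the microscope has fluorescence. Because SHERP peaks late, weak staining could also be a consequence of stalling, so comparisons must involve matching morphological forms around the onset of expression.

The stall alone would show only that this construct fails to rescue, with a real risk of mistaking failed expression for insufficiency, and would say nothing about whether SHERP is necessary. The follow-up should be one infection series staining midgut parasites for SHERP, with the null defining background and a full-locus add-back from the same parental stock as the positive control. Normal protein in stalled clones, alongside full-locus rescue, would support insufficiency. Absent or reduced protein would leave sufficiency untested.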